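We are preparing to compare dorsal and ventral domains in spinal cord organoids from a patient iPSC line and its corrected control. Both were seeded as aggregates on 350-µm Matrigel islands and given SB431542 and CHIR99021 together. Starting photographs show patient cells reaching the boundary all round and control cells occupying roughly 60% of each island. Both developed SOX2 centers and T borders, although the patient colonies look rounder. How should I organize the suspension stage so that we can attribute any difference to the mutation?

Repeat the induction with matched coverage before investing in that comparison. Your patient islands were full at the start, which favors domes, while the controls had the free space that favors protrusions. Any later difference could therefore reflect starting density. The matching stains do not remove this concern, because domes usually develop the same SOX2 center and T border.

1. Seed aggregates of each line at several densities, including lighter seedings of the patient line. Keep the islands at 350 µm, since diameter affects both shape and the eventual ventral share.
2. Feed the next morning and photograph that afternoon. For each island, divide the cell-covered area by the island area.
3. Choose cultures with similar coverage in both lines, in which most islands are at least about half occupied and matrix remains visible. This step matters most. If a line has already filled its islands, reseed it with fewer cells.
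4. Treat with 10 µM SB431542 and 3 µM CHIR99021 for three days, with fresh medium every day. Look for center-edge segregation on the second day and vertical growth on the third.
5. Use confocal side views to distinguish localized protrusions on flat bases from colony-wide domes. Record shape and marker pattern as separate results.
6. Gently release protruding colonies without enzymes. Culture each in its own low-attachment well with 20 ng/mL bFGF for six days.
7. Compare the domains across independent differentiations, and report starting coverage and protrusion frequency alongside them.

The evidence for the density effect is largely qualitative and comes mainly from one line. Check both of yours at about 50%, 70% and 90% coverage against a confluent control, judging protrusion frequency and height on day three. If the patient colonies remain rounder at matched, subconfluent coverage, a contribution from the mutation becomes more plausible.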